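How can something weak earn a strong score? Macrophages may engulf more of a mutant bacterium than of its parent. The larger dose probably conceals a feebler cytokine response per bacterium, leaving the mutant looking fully potent.

Likewise, people who stick with a once-rewarded option after the payoffs reverse score highly on exploration, because the score counts every choice of the lower-valued option. In both cases, a side quantity tops up the number.

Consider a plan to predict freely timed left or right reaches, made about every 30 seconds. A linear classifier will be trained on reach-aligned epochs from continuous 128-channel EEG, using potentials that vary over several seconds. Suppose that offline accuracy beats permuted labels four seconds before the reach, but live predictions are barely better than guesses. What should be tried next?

Before changing classifiers, ask what else could have topped up the offline figure, since a signal's persistence can be scored as foresight. Persistence acts here as uptake and habit do above: states present at the reach were often present earlier, and alignment hides the times they came and went without one. Tuning might chase four seconds of warning that never existed.

In models, alignment alone generates such ramps, with leads governed by relaxation time, and they pass permutation tests. To check this case, simulate the EEG's fitted dynamics, with reaches triggered from side-linked states by an independent gate at the observed rate. A matching ramp would disqualify the onset as evidence. Then retrain on past-only windows spaced evenly through the waits, labelled left, right or nothing at several horizons, and test on held-out blocks at natural frequencies.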